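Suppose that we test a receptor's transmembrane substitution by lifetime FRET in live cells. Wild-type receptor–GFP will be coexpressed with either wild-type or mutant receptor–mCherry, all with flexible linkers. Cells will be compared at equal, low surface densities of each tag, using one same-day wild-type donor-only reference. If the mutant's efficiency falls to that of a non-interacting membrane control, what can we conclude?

The usual worry is that less mutant reaches the membrane, but the comparison is made at equal surface densities.

A subtler concern is that one fixed number serves two samples. If it is wrong for either, the calculated quantity takes up the difference. In lifetime FRET, a mutation far from the donor tag can lengthen its unquenched lifetime enough for a wild-type reference to conceal all the transfer.

For this to happen, the donor construct in the sample must differ from the one in the reference. Here the substitution is on the acceptor construct. Both samples and the reference contain the same wild-type receptor–GFP, so the baseline has been measured on the very donor in use.

We therefore calculate E = 1 − τDA/τD from amplitude-weighted lifetimes with the shared reference, as planned. The fall would be a real loss of energy transfer. It would support weaker association of mutant with wild type, subject to the ordinary qualification that FRET also depends on how the tags are arranged within a complex.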